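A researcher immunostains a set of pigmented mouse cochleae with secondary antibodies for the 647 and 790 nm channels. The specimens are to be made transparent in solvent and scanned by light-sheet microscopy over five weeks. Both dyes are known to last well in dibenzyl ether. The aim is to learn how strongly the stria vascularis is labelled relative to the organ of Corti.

The usual approach is to clear everything at once and store it in dibenzyl ether (DBE), which wrongly assumes that lasting dyes guarantee an unchanging background.

**1. What would happen to the ratio?**

It would be inflated in late specimens. Beyond one to two weeks in DBE, the stria acquires nonspecific fluorescence at 647 and particularly 790 nm, sometimes brighter than the label. Subtracting neighbouring tissue misses it because it is local.

**2. How should the work be arranged?**

Begin dehydrating each session's specimens about three days ahead, and image within a week of reaching DBE. Alternatively, move them from absolute ethanol directly into ethyl cinnamate, where they keep for several weeks in darkness at room temperature. More pigment remains, so verify that the target is visible. Avoid rocking on either route, since it can tear the organ of Corti.

**3. How can the storage limit be checked?**

The timings are qualitative and come from one strain. Give controls lacking primary antibody the same schedule, and plot regional intensity against storage time for each channel. Strial brightening marks the limit.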